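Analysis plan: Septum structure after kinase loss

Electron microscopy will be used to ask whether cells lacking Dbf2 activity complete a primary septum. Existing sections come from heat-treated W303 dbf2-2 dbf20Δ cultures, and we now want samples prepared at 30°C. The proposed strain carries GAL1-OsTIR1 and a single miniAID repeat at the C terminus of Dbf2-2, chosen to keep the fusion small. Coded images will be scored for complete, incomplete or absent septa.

We will replace the proposed strain with dbf2-2-3×miniAID dbf20Δ CDC14-TAB6-1 GAL1-OsTIR1. A small fusion offers no protection here: both the single and triple tags make dbf2-2 dbf20Δ inviable before OsTIR1 is induced or auxin is supplied. Survival instead requires easing the downstream release of Cdc14, which dominant CDC14-TAB6-1 provides.

That allele will be installed and sequenced first. Tagging will follow, with G418 selection on YPD at 25°C and confirmation that dbf2-2 is unchanged. To qualify for microscopy, a clone must grow at 30°C on YPD and on 2% raffinose plus 1% galactose, but cease proliferating when the latter includes 0.1–0.25 mM indoleacetic acid. An immunoblot series will determine when to fix cells.

The primary comparison will be the proportion of complete septa in tagged cells versus their untagged CDC14-TAB6-1 parent, equally treated and matched for stage. Since depletion need not hold cells in late mitosis, rebudded and lysed cells will be counted separately, and DNA content will be checked. Findings will be reported as effects of Dbf2 depletion in the bypass background.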